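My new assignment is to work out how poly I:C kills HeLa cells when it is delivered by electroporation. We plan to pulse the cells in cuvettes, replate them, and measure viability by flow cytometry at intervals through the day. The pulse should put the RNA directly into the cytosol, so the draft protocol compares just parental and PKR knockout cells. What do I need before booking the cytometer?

That comparison could miss a partner. With injected or transfected poly I:C, full killing of HeLa cells also takes TRIF, TLR3's adaptor. Its signal scarcely kills until PKR acts, at least partly by cutting cFLIP levels. For electroporation, that is my starting hypothesis to check.

I will pulse parental cells, each single knockout and the PKR/TRIF double, then compare survival curves. To test the inputs apart and combined, I will give PKR-null cells carrying drug-activated gyrase B–PKR 10 nM coumermycin A1, 5 µg/ml external poly I:C, or both. First, I am requesting the missing lines.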